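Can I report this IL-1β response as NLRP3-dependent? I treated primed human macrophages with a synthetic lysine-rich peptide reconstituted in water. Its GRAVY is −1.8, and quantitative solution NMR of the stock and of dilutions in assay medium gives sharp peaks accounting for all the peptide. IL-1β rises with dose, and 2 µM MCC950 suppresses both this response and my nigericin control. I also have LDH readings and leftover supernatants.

Data like yours arise when a stimulus activates NLRP3 in primed cells, prompting caspase-1 to process IL-1β for release. MCC950 interrupts that chain.

Sometimes the stimulus is undissolved material. Hydrophobic peptides such as candidalysin can remain as microparticles in water, which lowers their apparent activity and can trigger NLRP3 after engulfment. Those peptides call for fresh powder in neat DMSO, a new titration and a particle check. Findings on this vary between labs, so check with microscopy if you ever work with one.

Your peptide is strongly hydrophilic, and NMR accounts for all of it in solution, including in the medium. Keep your water stock and read the inhibitor result as usual.

Choose a dose on the rising part of the curve and show LDH alongside it, so readers can judge cell damage. Confirm that MCC950 alone is harmless, and blot those supernatants for mature 17-kDa IL-1β. With that band present and the result reproduced, report NLRP3-dependent release in these cells, stating that the evidence is pharmacological.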